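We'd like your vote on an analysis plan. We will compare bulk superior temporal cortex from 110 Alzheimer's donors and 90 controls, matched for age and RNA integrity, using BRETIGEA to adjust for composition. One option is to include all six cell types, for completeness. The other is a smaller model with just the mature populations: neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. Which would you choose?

People usually argue this over degrees of freedom, but with 200 donors one more term costs very little.

I would ask instead whether the extra term measures anything. Each score is meant to capture what a set of indicators has in common. If they have almost nothing in common, the calculation finishes without complaint, and another handful from the same set gives a different answer.

Your sixth term is oligodendrocyte progenitors (OPCs), and that is how their markers behave in aged cortex. The larger model would let readers believe that progenitor differences had been removed when they may well remain. How much it would distort your fold changes hasn't been measured.

Choose the five types. BRETIGEA's OPC markers have a median pairwise correlation of roughly 0.1, compared with about 0.4 for microglia and 0.7–0.8 for neurons. The reason is unknown, so justify the exclusion from your own data rather than by the cells' immaturity.

For every type, take the top 100 markers and compute their median Pearson correlation across donors. Then sample 50 of the top 500 markers (25 of the top 250 for OPCs), estimate composition, repeat 100 times, and correlate the results. Make the draws random, because nested lists exaggerate stability. Exclude whatever is both incoherent and unstable, and fit uncorrected expression on diagnosis, batch, RNA integrity, age, sex and the surviving scores.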